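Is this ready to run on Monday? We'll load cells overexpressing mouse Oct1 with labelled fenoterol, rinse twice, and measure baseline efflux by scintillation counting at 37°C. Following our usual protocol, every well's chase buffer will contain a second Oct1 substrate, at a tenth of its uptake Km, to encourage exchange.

Your helper belongs to the same class as the thing being measured, so it can occupy whatever they both need. Chemists meet this when coupling a secondary amine using a base that is also a secondary amine: the base captures the reactive intermediate, and the yield falls.

Your additive could enter the cells and tie up Oct1 there, making baseline efflux look too slow.

Change the chase first. In human OCT1 cells, a second substrate can inhibit efflux well below its uptake Km, roughly doubling retention within two minutes, even if it doesn't inhibit uptake. The mechanism is unproven, and your mouse pair may differ. Take the baseline in plain buffer, and compare wells with additive at zero, 30 seconds, and 2, 5 and 10 minutes.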